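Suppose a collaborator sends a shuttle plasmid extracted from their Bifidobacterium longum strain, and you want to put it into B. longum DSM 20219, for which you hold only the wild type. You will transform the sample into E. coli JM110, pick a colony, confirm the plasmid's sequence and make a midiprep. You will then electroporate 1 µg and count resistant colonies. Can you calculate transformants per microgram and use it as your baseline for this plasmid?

Each colony comes from a cell that took up plasmid and maintained it. The count therefore depends on the molecules in the cuvette, whose methylation and quality are set by their last host and extraction. Plasmid taken directly from another Bifidobacterium strain can transform worse than unmethylated DNA, even within a species.

Here, the last host is JM110, which is dam⁻ dcm⁻. Regrowth and fresh extraction leave neither the collaborator's methylation nor their impurities. Go ahead, divide colonies by the micrograms added and by the fraction plated, and record that as your baseline.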